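In albumin assays with dye and citrate buffer dried on filter paper, raising the buffer about one pH unit above the conventional recipe makes the red-channel calibration two to three times steeper. This holds for tetrabromophenol blue from pH 3 to 4 and bromocresol green from pH 4 to 5, with bovine albumin in saline, up to 1000 mg/L, photographed backlit.

The cause is not established. The higher pH may simply bring the dyes nearer their colour transition, in which case the gain need not be specific to paper.

For saline samples, use tetrabromophenol blue at pH 4, accepting a slightly poorer linear fit. One working recipe is 5–10 mM dye and 250 mM citrate, deposited separately. Use bromocresol green at pH 5. One working recipe is 2.5 mM dye in 10 mM citrate.

Excess buffer flattens or bends the response in saline. Bromocresol green loses about a third of its slope between 10 and 50 mM citrate and becomes non-linear at 100 mM. Tetrabromophenol blue loses about half between 10 and 500 mM, although the weakest buffer shortens its linear range. Recheck the pH choice after any large change in buffer strength.

Buffered samples need different conditions. In artificial urine, tetrabromophenol blue with 250 mM citrate at pH 4 reads falsely high. Either keep the conventional pH 3 or use 500 mM citrate at pH 4, but no stronger, since linearity then declines. Both restore a saline-like slope. The 500 mM buffer still leaves errors of up to about 40%, and accuracy at pH 3 is not established, so check either with spiked samples.

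For pyrogallol red–molybdate up to 500 mg/L, keep the conventional pH 2.5. Raising it to pH 3 widens the linear range without adding slope, and pH 4 makes the response non-linear.

The gain is not established for real urine, human albumin, other proteins, other supports or reflected-light imaging. In those cases, run triplicate 0, 300 and 750 mg/L spots at the recipe pH and one unit higher, in both saline and your sample matrix, in one session. If the matrix reads high, strengthen the buffer or lower the pH and retest. Adopt the higher pH when it is steeper, stays linear, and the two matrices agree in blank and slope.

For albumin in saline on filter paper, start one unit higher, with tetrabromophenol blue at pH 4 or bromocresol green at pH 5.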